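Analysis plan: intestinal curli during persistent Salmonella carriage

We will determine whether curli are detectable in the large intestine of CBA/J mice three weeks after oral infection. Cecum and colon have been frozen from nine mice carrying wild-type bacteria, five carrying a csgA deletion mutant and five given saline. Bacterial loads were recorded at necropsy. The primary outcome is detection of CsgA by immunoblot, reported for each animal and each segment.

Rationale. Every specimen will undergo three consecutive acid and drying cycles before scoring. A lone formic acid treatment, although standard for cultures, may leave nearly all intestinal curli trapped at the gel origin and so produce false negatives.

Extraction. Tissue will be powdered under liquid nitrogen. A 50 mg portion will be boiled for 10 minutes in 500 µL SDS sample buffer and centrifuged for 5 minutes at 25,000 × g. The pellet will be washed in 500 µL water twice.

Depolymerization. Each cycle will consist of dispersal in 500 µL fresh 90% formic acid in a fume hood, freezing of the full suspension for 1 hour at −80°C, and 24 hours of lyophilization in acid-compatible apparatus. We will reserve four days for the three cycles.

Blotting. Residues will be reconstituted in 50 µL 1× SDS sample buffer and cleared at 25,000 × g for 2 minutes. Without delay or boiling, 20 µL will be loaded on a 12% gel with a 5% stack. The stack and wells will be transferred too. Acid-treated purified curli will mark band positions but will not count as proof of adequate tissue treatment, since they may dissociate more readily.

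Scoring. All regions, including wells, will be judged against identically processed mutant and saline tissue.

- A specific monomer (about 15–17 kDa) or dimer (about 30–34 kDa) will be scored as positive.
- Specific signal restricted to the well will be considered unresolved, and that material will receive further cycles.
- A lane lacking both bands and well signal will be recorded as "not detected" and reported with its bacterial load, because low colonization can put curli below the detection limit.

Limitations. The evidence for this procedure is narrow, and three cycles are not known to be optimal or exhaustive. We will first subject matched aliquots of heavily colonized cecum to zero, one and three cycles to verify that signal relocates from the origin into bands. Conclusions will be qualitative.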